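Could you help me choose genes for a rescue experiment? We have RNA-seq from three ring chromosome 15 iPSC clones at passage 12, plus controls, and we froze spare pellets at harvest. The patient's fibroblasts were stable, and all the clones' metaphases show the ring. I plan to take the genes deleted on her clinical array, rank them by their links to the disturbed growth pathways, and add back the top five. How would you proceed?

Array those pellets before ranking anything. Rings can shed large segments in iPSCs despite stable fibroblasts and a ring in every spread, so your pathway changes could come from genes missing from your candidate list.

Use a SNP copy-number array for each clone and compare it with hers. Calibrate against known regions, then convert segment log2 ratios L to copies with C = 2 × 2^L. Shortlist genes in her deletion that still measure one copy. Base the pathway ranking on clones that match her profile, or you may spend months rescuing a defect acquired in culture.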